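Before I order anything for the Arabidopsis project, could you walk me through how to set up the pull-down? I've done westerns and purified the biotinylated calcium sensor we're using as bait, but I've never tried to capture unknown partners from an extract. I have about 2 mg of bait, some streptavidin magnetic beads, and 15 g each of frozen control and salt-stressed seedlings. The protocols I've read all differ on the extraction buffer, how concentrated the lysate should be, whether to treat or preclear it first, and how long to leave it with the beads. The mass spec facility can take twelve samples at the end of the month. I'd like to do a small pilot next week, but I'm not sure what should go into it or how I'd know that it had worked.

Pilot bait versus biotin-blocked beads, each with 1 mM calcium or 2 mM EGTA.

1. Grind 1 g of each tissue frozen, and pool in 4 mL of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 0.2% NP-40, 1 mM DTT and EDTA-free protease inhibitors.
2. Spin at 20,000 g for 15 minutes, aiming for 2 to 5 mg/mL. Preclear with streptavidin beads to remove endogenous biotinylated proteins.
3. Split four ways, add calcium or EGTA, and rotate for two hours at 4°C with 25 µL beads, with or without 10 µg bait.
4. Wash four times in matching buffer. Elute with 5 mM EGTA, then SDS.
5. Silver stain. Success means bands unique to bait samples. If there are none, blot for bait and increase input.

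For mass spectrometry, run both tissues with bait and control beads in triplicate, with calcium.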